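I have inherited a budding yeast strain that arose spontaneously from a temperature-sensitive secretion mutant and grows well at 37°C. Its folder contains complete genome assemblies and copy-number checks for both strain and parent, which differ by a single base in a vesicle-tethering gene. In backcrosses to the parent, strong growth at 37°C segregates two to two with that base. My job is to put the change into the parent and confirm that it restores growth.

Selection acts on everything a genome carries, so a rebuilt suppressor can fail at the screening temperature when it has been separated from helper variants. That would call for testing slightly cooler plates. Here, though, the strains differ at just one base, and full rescue follows it through crosses. I have no helpers to lose, because my edit will reproduce the isolate's genotype. I will make independent clones, spot serial dilutions beside the parent and isolate at 37°C, and take growth matching the isolate as confirmation.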